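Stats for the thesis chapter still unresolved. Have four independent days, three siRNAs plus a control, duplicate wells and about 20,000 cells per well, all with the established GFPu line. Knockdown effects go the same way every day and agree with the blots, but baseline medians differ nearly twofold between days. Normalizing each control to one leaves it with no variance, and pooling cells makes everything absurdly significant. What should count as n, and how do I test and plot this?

My n is four, the independent days. Cells and duplicate wells make each day's estimate more precise, but they aren't independent repeats. I'll analyze the log-transformed, unnormalized medians with day as a blocking factor.

First I'll take each well's median using consistent gates, subtract parental autofluorescence if measured, convert to log2 and average the duplicates. That leaves 16 values. On the log scale, a twofold baseline shift becomes an offset that the day term absorbs, so the control never needs fixing at one.

The test is a two-way ANOVA with siRNA and day as factors and no interaction, followed by two-sided Dunnett's comparisons of each siRNA against control. In Prism, the equivalent is repeated-measures one-way ANOVA with each day as a row and sphericity assumed. In R, it's lm(log2_median ~ siRNA + factor(day)), followed by Dunnett contrasts in multcomp. I should see nine residual degrees of freedom, a handy check that wells haven't been counted as replicates.

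If one siRNA's effect is much more variable than the others, I'll use paired t-tests on the logs with Holm correction, deciding from the residuals before looking at p-values. A Wilcoxon test won't help, because four pairs can never give a two-sided p below 0.125.

For the figure, I'll plot the unnormalized daily values on a log axis, colored by day, with lines joining each day's conditions. A second panel will show each siRNA's four fold changes, their geometric mean and the back-transformed 95% confidence interval, with the control as a reference line at one. If a comparison misses significance, I'll report its interval alongside the consistent direction and the blots, without adding days until it passes.

The legend can read: "Points represent four independent experiments, each in duplicate wells of approximately 20,000 cells. Log2 median fluorescence was averaged across duplicates and analyzed by ANOVA with experiment as a block, followed by Dunnett's test."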